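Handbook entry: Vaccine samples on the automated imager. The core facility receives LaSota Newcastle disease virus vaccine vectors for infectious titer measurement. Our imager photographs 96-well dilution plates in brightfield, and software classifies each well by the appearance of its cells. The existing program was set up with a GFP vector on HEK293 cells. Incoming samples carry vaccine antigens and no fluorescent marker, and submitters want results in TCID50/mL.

1. Run these samples on adherent Vero cells in serum-free VP-SFM with glutamine. This choice matters most, because software needs a visible change just as a person does. Infected Vero cells aggregate and the monolayer breaks up. HEK293 may show only isolated rounding, which lowers the apparent titer, and DF-1 may show nothing.

2. Reset the classifier using mocks and the submitted construct. Vaccine vectors can make smaller aggregates than reporters, so success with GFP does not qualify either the cells or the settings.

3. Seed 15,000 cells in 100 µL per well. The next day, replace the medium with 100 µL of tenfold sample dilutions containing 1 µg/mL TPCK-trypsin, in eight replicates. Include trypsin in the mocks, since it can alter cell shape.

4. Incubate at 37°C and image on days 4 and 7. Accept rounded-cell aggregates or monolayer disruption absent from mocks as positive. Inspect the endpoint images yourself, because each missed well lowers the titer by about 25%.

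5. Compute log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The term x is the log10 reciprocal of the last fully positive dilution, d is 1 for tenfold steps, S totals the positive fractions from that dilution onward, inclusive, and V is 0.1 mL.

6. For an independent check, add 100 µL of Alamar blue diluted 1:10 in PBS after final imaging. Four hours later, subtract absorbance at 600 nm from that at 570 nm. Infected wells read low, so place the cutoff beneath every mock.

7. Qualify each new construct on triplicate plates across candidate cells and media, since support for this ranking is limited and medium also affects visibility. Choose early, clear damage, the highest titer and healthy mocks. Expect a coefficient of variation around 35%.

8. Report infectivity only. Antigen expression requires an antigen-specific assay.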